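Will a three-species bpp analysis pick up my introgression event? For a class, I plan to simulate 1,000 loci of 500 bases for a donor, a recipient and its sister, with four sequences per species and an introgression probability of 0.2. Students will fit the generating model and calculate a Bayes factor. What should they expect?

**Best answer:** Relying on one species set and one model can hide uncertainty, much as the network layer that best matches a brain region can replicate across listeners yet change with the comparison metric. For that to hurt, the fixed choice has to be a doubtful one. With real single sequences and introgression of a few percent, it is: adding species or other gene-flow events can reverse bpp's verdict.

Your students, however, will have a strong event, several sequences per species and exactly the right lineages. Under those conditions the test has nearly full power. Run the triplet as planned, and expect nearly everyone to get a Bayes factor above 100, with estimates near 0.2.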